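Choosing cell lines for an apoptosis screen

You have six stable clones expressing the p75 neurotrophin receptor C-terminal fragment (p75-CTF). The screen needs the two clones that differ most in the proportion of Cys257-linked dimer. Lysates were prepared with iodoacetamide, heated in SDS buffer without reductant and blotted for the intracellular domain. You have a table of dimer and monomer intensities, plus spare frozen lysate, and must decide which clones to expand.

Likely problem: The table may misrank the clones. Without reductant, p75-CTF can smear and lose monomer signal, probably through aggregation, even after iodoacetamide treatment. Each ratio could be inflated by a different, unknown amount. Inspect the uncropped lanes.

Remedy: Rerun the lysates with a final 1% β-mercaptoethanol in the sample buffer. This clears the smear while retaining the transmembrane-linked dimer, which the standard 5% can break. Do not substitute DTT.

1. Test one lysate at 0%, 1% and 5%, separated by empty lanes, because the 1% figure rests on one laboratory's experience.
2. Look for clear monomer at 25–30 kDa and retained dimer near 50 kDa. Use less reductant if the dimer vanishes, or slightly more if smearing persists.
3. Verify that the dimer collapses on full reduction and is missing from a C257A control.
4. Run all six clones at the chosen concentration, matching heating and time in buffer.

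Select clones from these ratios, treating them as a relative ranking rather than true proportions in cells, and record the concentration used.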